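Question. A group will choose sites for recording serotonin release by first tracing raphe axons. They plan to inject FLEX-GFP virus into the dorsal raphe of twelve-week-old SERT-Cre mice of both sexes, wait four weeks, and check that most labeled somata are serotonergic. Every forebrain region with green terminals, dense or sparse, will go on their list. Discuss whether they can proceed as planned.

Model answer. The design treats a disabled but intact gene as though it were missing. Whatever remains physically present may work a little, and a sensitive readout can register that little. Mouse gene traps illustrate this: an insertion interrupting a gene can spare cells that true deletion harms, probably because some functional message is still made.

Here every infected neuron carries the GFP gene, and most dorsal raphe neurons are not serotonergic. Slight expression among them adds axons, which could send the recordings to a false target if they converge.

The group should amend the plan, because even FLEX vectors express without Cre, and checking somata cannot identify a distant fiber. About 1–10% of labeled ascending axons can be non-serotonergic, though that range rests mainly on lox-stop-lox vectors. They should co-stain each candidate region for GFP, serotonin transporter and serotonin, and list it only if one of the latter two tracks the GFP axons themselves through a confocal stack.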